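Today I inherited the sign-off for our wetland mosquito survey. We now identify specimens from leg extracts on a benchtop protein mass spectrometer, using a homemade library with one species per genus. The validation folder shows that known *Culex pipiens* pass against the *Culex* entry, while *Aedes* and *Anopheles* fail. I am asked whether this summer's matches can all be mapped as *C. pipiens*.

First I must list the closest local relatives of *C. pipiens* and check whether the library holds them. It lacks *C. torrentium*, so the map should say "*Culex* sp." for now, with the presumptive name in my notes.

The folder only shows that very different mosquitoes fail. A sister species shares many more protein peaks and, with no entry of its own, may clear the threshold under the familiar name. A positive PCR would help only if its primers were known to exclude that sister.

I will sequence a marker that separates these species, such as COI, and build a bootstrapped tree with verified reference specimens. I will name only those falling inside a species cluster. Then I can add their spectra and examine both scores and a dendrogram to see whether the nearest relatives separate.

Other groups' experience with sparse libraries is mixed, so ours may perform well. Running confirmed *C. torrentium* against the unchanged library will let me check. If the survey only needs genera, I can skip the sequencing.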